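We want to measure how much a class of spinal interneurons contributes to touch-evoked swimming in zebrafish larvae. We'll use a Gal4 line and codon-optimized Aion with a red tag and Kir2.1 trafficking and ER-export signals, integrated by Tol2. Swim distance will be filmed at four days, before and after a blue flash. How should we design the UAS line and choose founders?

Best answer: With a protein built for efficient surface delivery, maximizing expression can cost you the normal resting state. The mechanism is unsettled, with dark leak and protein burden both plausible. Your brightest fish might swim poorly before the flash, making the interneurons' share look small.

The warning comes from limited fly evidence. There, Aion with these signals silences at 5xUAS and can impair unlit behavior at 20xUAS, while KCR1 is properly started at 20xUAS. Those numbers may not transfer to fish.

Try a modest cassette, such as 5xUAS, and keep founders spanning a range of brightness. Test their unlit offspring against Gal4-only and UAS-only siblings, filming under infrared. For any that swim abnormally, remove stray light and repeat after 595 nm closing light. If that doesn't help, go dimmer. Choose the weakest line that swims normally, is adequately inhibited and recovers on closing.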